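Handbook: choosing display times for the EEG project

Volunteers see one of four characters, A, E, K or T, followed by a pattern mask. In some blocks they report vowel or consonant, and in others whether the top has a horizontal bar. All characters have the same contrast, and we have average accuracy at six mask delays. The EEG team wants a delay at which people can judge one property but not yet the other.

1. Pilot present/absent detection first, with half the trials blank. If the mask hides both vowels best, seeing nothing suggests "vowel", inflating that judgement alone.
2. Calculate each observer's d′ = z(hits) − z(false alarms) per character and delay, because averages conceal unequal visibility.
3. Compare characters at intermediate delays, since floor and ceiling hide differences.
4. Adjust individual contrasts until detection matches. Retest, because this remedy is reasoned but unproven.
5. Remeasure both judgements with those contrasts before choosing the EEG delay, since the original gap could reflect guessing.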